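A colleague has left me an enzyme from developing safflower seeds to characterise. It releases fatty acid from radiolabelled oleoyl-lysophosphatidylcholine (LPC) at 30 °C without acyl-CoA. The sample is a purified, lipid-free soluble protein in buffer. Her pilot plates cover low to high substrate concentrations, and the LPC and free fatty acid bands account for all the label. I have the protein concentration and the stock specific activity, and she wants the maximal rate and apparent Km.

Most people would raise LPC until the rate levels off and convert counts with the stock specific activity. Is there any reason for me to do otherwise?

There would be if I were asking how microsomes divide LPC between hydrolysis and phosphatidylcholine formation. Membranes bring their own LPC, about 14 nmol/mg protein in safflower, and greatly exceeding that pool may favour fatty acid release. I would then match the measured pool, correct for isotope dilution and count diacylglycerol as a probable product of new phosphatidylcholine.

This protein, however, is purified and lipid-free. It has no pool to match and nothing to dilute the label, and the plates show only one labelled product. An ordinary saturation experiment is right, so I will proceed as follows.

1. I will find an enzyme amount and incubation time that give linear product formation at 30 °C, using less than about a tenth of the substrate.

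2. I will prepare around eight LPC concentrations in replicate, extending from well below the half-maximal region to the plateau. Each will have a blank without enzyme to cover background fatty acid.

3. I will stop the reactions by solvent extraction, separate LPC from fatty acid by thin-layer chromatography, and count both bands so that I can check recovery.

4. I will subtract the blanks and divide fatty acid dpm by the stock value in dpm/nmol. Dividing again by minutes and mg of protein gives the rate, v.

5. I will fit v = Vmax × [LPC]/(Km + [LPC]) and inspect the residuals. LPC forms micelles, so I will describe Km as apparent and state the concentration range.

She will get both constants with their uncertainties and the assay conditions.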